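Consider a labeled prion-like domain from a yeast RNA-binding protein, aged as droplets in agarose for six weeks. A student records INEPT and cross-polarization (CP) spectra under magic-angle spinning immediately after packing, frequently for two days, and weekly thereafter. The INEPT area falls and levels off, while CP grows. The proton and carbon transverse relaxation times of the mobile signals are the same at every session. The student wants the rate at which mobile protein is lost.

Fit the INEPT areas to an ordinary decay, and read that decay as loss of mobile protein. The area is approximately proportional to N × exp(−tH/T2H − tC/T2C), where N is the mobile population, tH and tC are the total proton and carbon transfer delays, and T2H and T2C are the corresponding relaxation times.

This reading fails when the liquid left in aging droplets begins to tumble faster. Relaxation times then lengthen, and INEPT can rise and sharpen even as solid accumulates. Here both times are unchanged, so with fixed delays the exponential cancels from every ratio. No relaxation correction is needed, and the analysis proceeds as usual.

1. Integrate the same spectral region at each age, using matched acquisition and processing settings, and divide by the first area.

2. Fit A(t) = P + (1 − P) × exp(−kt), where t is the time since the first spectrum, P is the plateau and k is the apparent rate constant. Allow roughly 10% uncertainty between sessions, and inspect the residuals to see whether one exponential is adequate.

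3. Report k, the half-time ln(2)/k, and P with their uncertainties. P is the share of the initially detected mobile population that remains. It is not a share of all protein, because some solid may predate the first spectrum.

4. Fit CP growth on its own. Its early slope need not match the INEPT loss, since protein with intermediate motion may be invisible to both experiments.

5. Complete the routine sample checks, using a gel to confirm that the protein is intact and microscopy to confirm that droplets remain. State the geometry, because a bulk phase may age at a different rate.

Aging behavior varies among laboratories, so check the relaxation times again for any new construct or preparation. For this sample, the fitted decay answers the student's question.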